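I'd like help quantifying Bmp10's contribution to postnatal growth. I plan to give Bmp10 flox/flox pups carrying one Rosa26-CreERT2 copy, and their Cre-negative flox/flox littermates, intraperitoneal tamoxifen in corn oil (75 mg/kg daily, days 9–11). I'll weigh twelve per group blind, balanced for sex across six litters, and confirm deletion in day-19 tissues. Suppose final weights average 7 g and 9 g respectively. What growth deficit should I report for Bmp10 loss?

Tamoxifen sends CreERT2 into nuclei throughout the body, where it can also cut at cryptic lox-like sites. In rapidly growing pups, this can damage marrow and gut and stunt growth without any floxed gene. Your Cre-negative littermates share the tamoxifen but escape that damage, which could plausibly explain much or all of the gap, even with deletion confirmed.

You can report a 2 g (22%) lower final weight for Cre activation plus deletion, but no figure yet for Bmp10 loss. Add identically dosed Rosa26-CreERT2 pups with wild-type Bmp10, ideally littermates from flox/+ crosses. The shortfall of Cre-positive flox/flox pups relative to that group estimates Bmp10's contribution.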